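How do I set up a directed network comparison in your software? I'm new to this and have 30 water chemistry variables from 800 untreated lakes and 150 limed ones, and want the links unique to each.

I can't tell which software you have, so I can't give its exact menus, but I would fit a bootstrapped Bayesian network to each group, which you can do with the free R package bnlearn.

Make one table per group, with a row per lake and the same 30 columns. Log transform skewed concentrations, leaving pH alone, handle missing values, and remove variables calculated from others. Because lakes are usually limed for being acidified, choose untreated lakes with similar geology or preliming chemistry where possible.

Resample each group at its full size with replacement, fit each network with hc using the Gaussian BIC score, and repeat 500 times with fresh draws. Use these for untreated-only links, since cutting to 150 lakes usually loses more signal than it removes bias. For limed-only links, compare the same limed networks with 500 draws of 150 untreated lakes without replacement, since matching costs the limed group no power. Use a blacklist to forbid impossible directions, then summarize each set of networks with custom.strength.

As a first screen, shortlist links present in over 80% of one group's networks and under 30% of the other's, counting both directions together. Weak shared links can still look untreated-only, so check the resampling choices and cutoffs on simulated networks with your group sizes. Rerun with shuffled group labels to see how many links arise by chance, and plot each candidate, since liming can weaken a link simply by narrowing the range of pH or calcium.

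Treat the directions as hypotheses, because opposite ones often fit equally well. If direction support is near 50%, report the link as undirected.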